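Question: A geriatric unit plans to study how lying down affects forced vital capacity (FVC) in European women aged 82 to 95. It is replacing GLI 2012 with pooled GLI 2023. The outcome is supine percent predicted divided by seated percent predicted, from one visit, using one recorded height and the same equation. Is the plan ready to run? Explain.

Model answer: The reference combines groups whose representation varies with age. Such a curve can mistake a change of contributors for ageing. GLI 2023 uses constant group weights, and the dominance of large-volume Europeans at the oldest ages probably flattens its decline. At average height, its FVC exceeds every 2012 group's after about 78 in women and 91 in men. These women's percentages will therefore generally drop on switching.

To bias the outcome, however, the reference must affect the two postures unequally. Each woman has the same age, height and predicted volume P in both. Her outcome is (supine FVC / P) divided by (seated FVC / P), so P cancels exactly. Any reference gives the same answer. The unit should adopt GLI 2023 and analyse the ratios as planned.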